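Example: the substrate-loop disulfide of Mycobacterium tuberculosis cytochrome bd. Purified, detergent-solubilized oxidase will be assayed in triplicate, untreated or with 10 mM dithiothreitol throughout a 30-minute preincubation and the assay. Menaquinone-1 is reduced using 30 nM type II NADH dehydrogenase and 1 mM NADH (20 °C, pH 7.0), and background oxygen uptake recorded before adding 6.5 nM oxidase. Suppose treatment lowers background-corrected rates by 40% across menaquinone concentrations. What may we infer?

The treated assay differs from its comparator in containing a second reductant, so the first question is whether the background subtraction remains fair. Menaquinol autoxidizes, and dithiothreitol can feed that cycle, but it is already present when each background is recorded. An error arises only if the background changes on adding oxidase, for instance because the quinol pool is drawn down. With 1 mM NADH and a nearly fivefold molar excess of dehydrogenase, the pool should stay largely reduced. Even a treated background half as large as the untreated enzymatic rate would have to fall by about 80% to create the whole effect. That is unlikely, especially in the same proportion at every menaquinone concentration.

Dithiothreitol might instead restrict substrate supply. However, menaquinone-1 has a fully substituted quinone ring and does not readily form thiol adducts, while direct reduction simply makes more substrate. The flavin-dependent dehydrogenase needs no disulfide for catalysis, and would have to lose its spare capacity before the rate fell appreciably.

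Action elsewhere on the oxidase is also conceivable. Heme reduction, though, is part of normal turnover, and cytochrome bd has no copper center for a thiol to disturb. Peroxide from thiol oxidation could cause some damage, but a 40% loss in half an hour at 20 °C and pH 7.0 is improbable in clean buffer. An exposed disulfide is a much readier target, and keeping dithiothreitol present prevents it from closing again.

The reasonable inference is that reducing conditions lower the oxidase's turnover by about 40%, most likely by opening the substrate-loop disulfide. If the concentrations approach saturation, the constant fractional loss indicates a lower maximal rate with little change in apparent Km. Thiol labeling and a cysteine-substituted enzyme insensitive to dithiothreitol would secure the assignment to that bond. The figure applies to the solubilized enzyme oxidizing menaquinol-1.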